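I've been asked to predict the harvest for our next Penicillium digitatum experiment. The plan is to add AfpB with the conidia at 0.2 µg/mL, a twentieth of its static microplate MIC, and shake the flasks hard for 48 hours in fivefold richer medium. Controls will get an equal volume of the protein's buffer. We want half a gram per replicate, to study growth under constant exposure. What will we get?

My first thought is that the buffer could affect growth, but the controls receive it too, so it won't confound the comparison.

What I'm less comfortable with is the word "twentieth". It refers to an endpoint from a different kind of culture. When a biological measurement is moved to new surroundings, several influences change together, and I can't assume that they cancel or that the old number survives.

Here I'd be using undisturbed wells to predict agitated flasks. Left to intuition, I'd guess that better feeding would make the fungus tougher. But what is known of AfpB with this species points the other way, and I can't say whether air, mixing or something else is responsible. If I promise a slightly reduced harvest, we'll probably lose two days and all the treated samples.

So my prediction is no measurable mycelium. Dosing at inoculation can prevent flask growth at about MIC/60, rich medium notwithstanding, and MIC/130 costs some 95% of the yield. I'll ask for a preliminary run with our exact flasks, volume, shaking, medium, inoculum and harvest time. It will have an untreated control and seven twofold doses, from 250 down to about 4 ng/mL, with more if those miss partial growth. I'll weigh everything, choose a dose that inhibits consistently, and calculate how many flasks make half a gram.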